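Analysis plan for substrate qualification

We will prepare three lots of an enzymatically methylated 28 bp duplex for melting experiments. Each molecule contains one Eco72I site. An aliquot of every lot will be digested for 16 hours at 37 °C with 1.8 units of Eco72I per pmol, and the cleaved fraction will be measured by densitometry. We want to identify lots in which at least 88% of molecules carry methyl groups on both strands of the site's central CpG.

Uncut signal can overestimate full methylation. In such digests, unmethylated sites are cleaved completely and fully methylated sites scarcely at all, but sites methylated on either strand alone partly survive.

Each run will therefore include sequence-matched unmethylated, top-only, bottom-only and fully methylated standards, digested identically and resolved on 20% polyacrylamide containing 8 M urea. A valid run requires complete cleavage of the unmethylated standard. With C as a lot's cleaved fraction and h as that measured for the hemimethylated standards, incomplete methylation will be reported as C to C/h. Lots will qualify only when C/h is at most 0.12.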